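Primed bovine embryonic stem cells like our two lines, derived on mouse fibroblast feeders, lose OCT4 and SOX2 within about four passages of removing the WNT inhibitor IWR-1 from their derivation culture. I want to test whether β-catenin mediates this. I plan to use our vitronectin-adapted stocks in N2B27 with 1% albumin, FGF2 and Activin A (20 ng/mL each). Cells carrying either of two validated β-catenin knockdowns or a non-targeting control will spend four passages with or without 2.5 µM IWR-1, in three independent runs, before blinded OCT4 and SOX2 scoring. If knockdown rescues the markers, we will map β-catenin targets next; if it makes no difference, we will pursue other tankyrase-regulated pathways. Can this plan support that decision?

My readout is whether cells still contain OCT4 and SOX2 after four passages. Rescue can only appear if the non-targeting cells lose those markers without IWR-1. If they stay positive, knockdown will make no difference whatever β-catenin does.

Two validated knockdowns make a shared off-target effect unlikely, and independent runs with blinded scoring address chance and bias. Losing β-catenin could impair adhesion or the markers themselves, but the knockdown arms with IWR-1 will expose that. Residual β-catenin is harder to dismiss, since withdrawal should stabilise whatever remains, and that could be enough to signal.

Will the controls actually lose the markers? My four-passage expectation comes from derivation culture on feeders, whereas I am using adapted stocks on vitronectin with added Activin A. IWR-1 stabilises AXIN and so restrains WNT signalling, which means the effect of removing it depends on how much WNT is around. Feeders can supply WNT and other signals, and I have taken them away. Meanwhile, Activin A and FGF2 directly support primed pluripotency. The cells might make enough WNT to differentiate anyway, but they might also hold their markers much longer or indefinitely. Nothing I have establishes which.

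The non-targeting arm would reveal this, but only after I had carried six conditions through three runs. If everything stayed positive, I would have no grounds for turning to other tankyrase pathways, because there would have been no loss to explain. A small withdrawal test is much cheaper.

So the plan cannot yet support the decision. I will first passage non-targeting cells from both vitronectin-adapted lines four times with and without IWR-1. Clear marker loss will let me proceed in this medium, and otherwise I will run the comparison in the feeder derivation culture. In that comparison I will also check that knockdown keeps a WNT target such as AXIN2 low after withdrawal. Rescue will then justify mapping β-catenin targets, while marker loss despite suppressed signalling will justify pursuing other tankyrase-regulated pathways.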